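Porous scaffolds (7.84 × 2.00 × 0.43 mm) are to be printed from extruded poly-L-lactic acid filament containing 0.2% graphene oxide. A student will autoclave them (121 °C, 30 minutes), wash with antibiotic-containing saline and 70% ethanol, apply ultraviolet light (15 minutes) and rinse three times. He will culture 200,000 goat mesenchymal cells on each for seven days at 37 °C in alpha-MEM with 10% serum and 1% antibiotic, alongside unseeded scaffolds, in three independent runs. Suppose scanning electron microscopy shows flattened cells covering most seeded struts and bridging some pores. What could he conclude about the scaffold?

The step most likely to alter the material is autoclaving. At 121 °C, poly-L-lactic acid is well above its glass transition of roughly 60 °C, although below its melting point of roughly 175 °C. Steam can shorten the chains and increase crystallinity, and a thin print may shrink, warp or become more brittle. To overturn an observation of cell attachment, however, the damage would have to destroy the structure or make its surface inhospitable. Recognisable struts and pores carrying spread cells after seven days argue against both. Dimensions and mechanical properties should be measured after sterilisation if they are to be quoted, but the biological observation stands.

Another possibility is that dried serum protein, salts or fine polymer strings from printing could resemble cells and bridges. These would have to mimic cell bodies and processes over most of the surface, which is unlikely. The unseeded scaffolds provide the direct comparison, since such features would appear there too.

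Residual ethanol or exposed graphene oxide could in principle harm the cells. Three rinses should remove nearly all the ethanol from so thin a piece, and at 0.2% the graphene oxide is sparse and mostly embedded. Substantial toxicity would leave few, rounded cells, the opposite of what is described.

Provided the appearance recurs across the three runs and is absent from unseeded controls, he can conclude that the scaffold, as sterilised, supports attachment, spreading and colonisation by goat mesenchymal cells over seven days in serum-containing medium. This is good preliminary evidence of cytocompatibility. A single imaging time point does not measure proliferation, percentage viability or differentiation, and attributing any benefit to graphene oxide would require a comparison with the unfilled polymer.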